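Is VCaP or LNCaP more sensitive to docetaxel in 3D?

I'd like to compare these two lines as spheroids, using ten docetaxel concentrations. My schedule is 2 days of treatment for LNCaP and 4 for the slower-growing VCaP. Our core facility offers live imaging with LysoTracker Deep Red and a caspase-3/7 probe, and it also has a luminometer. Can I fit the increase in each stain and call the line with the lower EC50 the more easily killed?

Expect the Deep Red curve to go down. LysoTrackers are widely treated as markers of cytotoxicity, but on your schedule total fluorescence falls with dose in both lines. For docetaxel, its EC50 should come within twofold of the ATP EC50, which makes it a useful live viability proxy. Verify that with one plate per line first.

1. Grow spheroids of consistent size. Above about 450 µm they develop apoptotic cores without any drug, so go smaller if that hides the caspase response.
2. Measure ATP in spare wells when you add the drug. This is your starting level.
3. Treat for the intended time, including vehicle wells. Stain with 20 nM Deep Red for about 8 hours, and add the caspase probe as its instructions direct.
4. Record total and mean Deep Red intensity separately, along with area, roundness and caspase signal. Roundness reveals when a spheroid looks large because it is coming apart.
5. Measure ATP in the wells you just imaged, and normalize each line to its own vehicle.
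6. Plot total fluorescence per unit ATP against dose. If it is flat, fit the falling total for your EC50. If it shifts, use another viability measure and look for senescence or lysosomal effects.
7. Find the dose at which final ATP equals starting ATP. An EC50 below that dose suggests arrest, and one above it suggests killing. You need this step because a spheroid that merely stops growing also has less total signal than its control.

Your unequal exposures matter too. There are anecdotal signs that what looks like docetaxel arrest in LNCaP at 2 days turns into lost viability by 4. If you extend LNCaP to 4 days to match VCaP, repeat the ATP check, since agreement can't be assumed for that longer treatment.

Compare the EC50s of the verified, falling curves, state the exposure beside each, and don't call either line more easily killed on EC50 alone.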